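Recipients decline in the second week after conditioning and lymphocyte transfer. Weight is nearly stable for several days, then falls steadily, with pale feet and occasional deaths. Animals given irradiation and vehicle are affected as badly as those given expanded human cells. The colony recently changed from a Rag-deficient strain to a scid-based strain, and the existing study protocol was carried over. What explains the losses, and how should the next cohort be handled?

The likeliest explanation is marrow failure from a radiation dose that is too high for the new strain. The scid mutation affects Prkdc, impairing DNA double-strand break repair in every tissue, whereas Rag-deficient mice repair DNA normally. Rag strains commonly receive 4 to 6 Gy or more, but about 4 Gy can kill NSG mice. Pallor and decline in week two fit anemia and thrombocytopenia, and equally sick vehicle controls argue strongly against the human cells.

Stop using the inherited dose and review the remaining animals with your vet today. Provide warmth, wet food and fluids as advised, check them twice daily, and euthanize those with marked pallor, bleeding, labored breathing or weight loss at your approved limit. A blood count and sternum histology should show pancytopenia and depleted marrow. This cohort will not give reliable efficacy data.

Before the next study, amend the protocol and pilot 0, 1, 1.5 and 2 Gy in three to five mice per group, matched for sex and at least eight weeks old. Follow them for four weeks with daily weights and small-volume blood counts around days 7, 14 and 28. Include cell recipients, injected about 24 hours after irradiation, and choose the lowest dose that gives adequate engraftment with less than 10% weight loss.

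You may not need conditioning at all. Mature human T cells engraft in unirradiated NSG-type mice, and NK persistence depends more on human IL-15. If you need marrow space but cannot deliver low doses reliably, busulfan at about 20 mg/kg intraperitoneally is an alternative, with its own tolerability pilot.

If your dose was already 2 Gy or less, or losses continue after reducing it, check dosimetry at the actual animal position and culture blood or spleen from a sick mouse, since opportunistic infection can compound marrow suppression. Record the final dose by strain and irradiator so that it is revalidated whenever either changes.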